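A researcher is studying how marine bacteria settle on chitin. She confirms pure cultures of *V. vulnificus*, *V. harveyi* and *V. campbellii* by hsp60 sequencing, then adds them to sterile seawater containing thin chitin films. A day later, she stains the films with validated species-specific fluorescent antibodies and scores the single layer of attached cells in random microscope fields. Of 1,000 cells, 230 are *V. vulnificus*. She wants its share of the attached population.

**Question 1. In what circumstances would a value near 23% for this species probably be an overestimate?**

It would be suspect if it were a share of Vibrio-targeted hsp60 amplicon reads from a mixed sample. At that level, *V. vulnificus* and *V. cholerae* can appear about twice as common as their cells are, although this depends on the protocol. Each has hsp60 on both chromosomes, which may combine with primer affinity to raise its yield.

**Question 2. Does that concern reach her measurement?**

No, it does not. She used hsp60 only to establish which cultures she had. The abundance figure comes from cells seen under a microscope, and a cell with two copies of a gene is still scored as one cell. No amplification lies between the attached population and her tally.

**Question 3. What should she report?**

She should report the ordinary proportion, 230/1,000, or 23% of attached cells, without adjustment. As usual, she can calculate the proportion for each replicate film and use the variation among films to express uncertainty.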